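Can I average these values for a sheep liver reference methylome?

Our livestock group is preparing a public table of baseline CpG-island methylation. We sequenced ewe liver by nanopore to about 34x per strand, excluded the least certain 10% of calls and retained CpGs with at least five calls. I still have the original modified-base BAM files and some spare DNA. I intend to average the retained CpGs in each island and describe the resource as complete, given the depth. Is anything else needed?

That table could overstate both completeness and methylation. Uncertain calls cluster at certain CpGs, which can fall below five even with plenty of reads. These seem to be mainly unmethylated, so omitting them can raise an island's average. Losing roughly one island site in ten is a reasonable provisional expectation, but the evidence is slim and may not carry over to sheep or your caller.

Go back to the BAMs and apply one cutoff across the genome. For each strand-specific site, count all calls (N) and accepted calls (V). Publish the fraction of all island sites with N ≥ 5 but V < 5, alongside the fraction with N < 5. Do likewise for promoters and GC-content bins, and show each island's retained fraction beside its mean.

Recalculate the means without sites where (N − V)/N exceeds 0.10, as these can be less dependable. Use the spare DNA for bisulfite sequencing, and assess missing, heavily filtered and remaining sites separately. If the gaps affect your conclusions, evaluate a looser cutoff or another caller.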